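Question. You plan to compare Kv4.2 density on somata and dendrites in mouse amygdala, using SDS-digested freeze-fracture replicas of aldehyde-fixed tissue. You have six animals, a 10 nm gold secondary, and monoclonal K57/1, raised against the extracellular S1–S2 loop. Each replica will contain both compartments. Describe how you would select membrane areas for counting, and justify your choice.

Model answer. Differences in labeling efficiency between replicas need not bias the comparison, because somata and dendrites can be compared within each one.

Selection matters more, since fracturing splits a membrane into two faces and one must be chosen for counting. Choosing from the immunogen alone treats a prediction as an observation. Whenever that prediction fails, the signal lies on surfaces that nobody photographs, and further sampling cannot recover it.

Convention would send an extracellular loop antibody to the exoplasmic face (E-face). Here that could give densities near background in both compartments, and the false conclusion that neither carries much channel.

In aldehyde-fixed rodent amygdala, K57/1 specifically labels the protoplasmic face (P-face), as an antibody against the intracellular C-terminus does. This is a qualitative, unexplained property of this antibody in such tissue, and does not overturn the channel's topology.

I would therefore expect P-face labeling, but first inspect both faces in a pilot. I would label parallel replicas with a C-terminal antibody, and process knockout tissue identically. If the P-face signal matches the second antibody and disappears in the knockout, I would sample somatic and dendritic P-faces systematically, regardless of how much gold each carries. Density would be particles per square micrometer of P-face, with E-face area left out of the denominator.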